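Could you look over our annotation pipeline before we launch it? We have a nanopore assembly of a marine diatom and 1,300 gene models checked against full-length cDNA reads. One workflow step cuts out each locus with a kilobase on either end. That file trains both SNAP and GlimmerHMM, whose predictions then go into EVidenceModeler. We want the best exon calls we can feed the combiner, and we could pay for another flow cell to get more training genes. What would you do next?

Before buying the flow cell, give each predictor its own extraction step. The amount of DNA around training genes can matter as much as their number. A kilobase can leave SNAP up to about ten exon points below its performance at 250 bases, while GlimmerHMM tends to hold steady or gain slightly. Your shared file could therefore weaken one input to the combiner.

1. Withhold one chromosome's models for the final test, plus a separate tuning group.
2. Extract the remaining loci with 250, 500 and 1,000 bases per side. Recalculate exon coordinates and verify that all three files contain the same genes.
3. Train both predictors on each file, then run them over the chromosomes carrying the tuning group.
4. Between each tuning gene's start and stop codons, count exons with both boundaries right. Divide by reference exons for sensitivity and by predicted exons for specificity.
5. Wire each predictor to its best length, confirm the choice with resampled training genes, and score the withheld chromosome once.

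Evidence for this effect is narrow, so let your diatom's scores decide. Rerun the comparison if you add genes.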